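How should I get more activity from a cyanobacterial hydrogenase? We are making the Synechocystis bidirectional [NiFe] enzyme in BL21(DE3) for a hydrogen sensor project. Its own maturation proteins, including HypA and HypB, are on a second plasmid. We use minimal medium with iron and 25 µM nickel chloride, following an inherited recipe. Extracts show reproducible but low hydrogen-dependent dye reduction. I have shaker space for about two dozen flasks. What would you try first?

Titrate the nickel, making sure you cover 1 through 100 µM. Triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM will take 21 flasks. Inoculate them from one starter, treat them identically, and note their final densities. Subtract the dye reduction rate without hydrogen, divide by the protein in the assay, and keep the lowest concentration that gives full specific activity.

Simply doubling your supplement is tempting, since BL21 takes up nickel badly, but you don't know which direction to move. Even two enzymes from Cupriavidus necator behave differently. Its soluble hydrogenase, made by M9 autoinduction, needs just 1 µM with or without a permease, and your present dose would be unhelpful or detrimental. Its regulatory hydrogenase, induced with IPTG, can respond all the way to 100 µM even with a permease. Reports are mixed and the reason is unresolved, so test both possibilities for Synechocystis.

Afterward, consider adding HoxN1 and repeating the series. For the soluble Cupriavidus enzyme, that permease provides a gain that extra nickel cannot.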